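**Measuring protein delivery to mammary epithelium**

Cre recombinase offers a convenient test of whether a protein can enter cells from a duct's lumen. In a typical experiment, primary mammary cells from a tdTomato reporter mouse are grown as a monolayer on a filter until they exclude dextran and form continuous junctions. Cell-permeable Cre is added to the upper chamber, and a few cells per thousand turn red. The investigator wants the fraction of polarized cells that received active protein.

Counting red cells at the culture's surface can mislead, since even a tight monolayer may carry unpolarized passengers that take up protein readily. Instead, stain nuclei, junctions and cell borders, and inspect each red cell in both confocal side views. Divide the positives that share the sheet's junctional belt by all cells in the sheet, and record those perched above it separately. A perched cell may, however, have received Cre before being extruded. Untreated filters reveal whether passengers occur anyway, earlier samples show where color first appears, and apical washes recover shed positives.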